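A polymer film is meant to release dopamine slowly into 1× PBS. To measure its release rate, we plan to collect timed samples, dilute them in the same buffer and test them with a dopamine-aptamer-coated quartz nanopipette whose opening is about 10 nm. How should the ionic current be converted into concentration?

A sweep gives I(V,c) = I₀(V)[1 + r(V,c)], where I₀ is the blank current and r is the fractional effect of concentration c. Hence r = I/I₀ − 1. Only r carries concentration information, so a large I₀ guarantees nothing.

In this sensor, r tracks dopamine at positive pipette bias, where the current is smaller. Its sign comes from measurement: it is negative for dopamine but positive for equally charged serotonin on its own sensor.

Therefore sweep blanks, standards and samples from −0.5 to +0.5 V, calibrate r at +0.5 V, interpolate each sample and multiply by its dilution factor.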